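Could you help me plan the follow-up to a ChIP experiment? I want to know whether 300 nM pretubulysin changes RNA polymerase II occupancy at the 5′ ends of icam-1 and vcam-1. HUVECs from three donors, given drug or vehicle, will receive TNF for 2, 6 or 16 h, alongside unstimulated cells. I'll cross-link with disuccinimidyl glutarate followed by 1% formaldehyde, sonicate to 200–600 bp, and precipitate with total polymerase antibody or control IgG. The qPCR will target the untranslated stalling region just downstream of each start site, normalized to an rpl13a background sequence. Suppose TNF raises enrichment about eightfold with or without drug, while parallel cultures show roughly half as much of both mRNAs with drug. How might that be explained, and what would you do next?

Total polymerase II ChIP measures how much enzyme occupies a region, whether it is paused or about to elongate. Its resolution is set by fragment size. The pause site usually lies only about 20–60 bases past the start, so with 200–600 bp fragments, your primers and core-promoter primers would sample largely the same chromatin. Moving them upstream is unlikely to change the picture.

Your result therefore indicates that pretubulysin leaves TNF-induced polymerase accumulation at these 5′ ends essentially intact. The halving of mRNA most likely arises later, through less efficient pause release or elongation, impaired processing, or faster decay. Occupancy is not a rate, so a similar peak can accompany less productive transcription.

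I would next measure unspliced transcripts by intronic RT-qPCR on DNase-treated RNA, or newly made RNA after a short 4-thiouridine pulse, at the same time points. Alongside that, run mid-gene and 3′ primers on your ChIP material, and add a Ser2-phosphorylated polymerase precipitation.

If nascent RNA and gene-body polymerase both fall while the 5′ peak holds, that points to reduced productive elongation, and CDK9 recruitment is the next thing to examine. If both are unchanged, measure mRNA half-lives with a labelling chase or an actinomycin D time course. A roughly twofold shorter half-life would be enough to explain the difference at steady state.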